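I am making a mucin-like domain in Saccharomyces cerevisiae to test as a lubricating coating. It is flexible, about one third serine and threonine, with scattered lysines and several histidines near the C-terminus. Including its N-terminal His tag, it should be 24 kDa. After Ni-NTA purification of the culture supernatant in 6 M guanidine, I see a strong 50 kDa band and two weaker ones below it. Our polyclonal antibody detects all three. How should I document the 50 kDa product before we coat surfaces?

The usual approach is to call the top band intact and glycosylated, but none of your observations establishes its length. O-mannosylation can make a proteolytic fragment run well above the whole protein's calculated mass. Tagless fragments can also copurify in guanidine, probably through native histidines.

1. Mark the exposed lysines and arginines, since yapsins can cut after single basic residues. Add likely glycosylated stretches and histidine clusters, counting even three alternating histidines. If a cut separates the tag from both, make a tagless glycosylated fragment a leading candidate.

2. Run anti-His and polyclonal blots side by side, ideally including a C-terminally tagged version. A band showing only the C-terminal tag suggests N-terminal loss. Examine stained gels for small pieces that escape blotting.

3. Most importantly, obtain Edman reads from all three bands, allowing for mixed starts. Multiply the residues from each start to the construct's end by 110 Da for an upper bound on polypeptide mass. Confirm identity by peptide mass spectrometry with nonspecific cleavage. Leader peptides may come from minor species, and long or glycosylated peptides may be missed.

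4. Use periodic acid–Schiff staining and broad-specificity α-mannosidase, with an enzyme-only lane. Without N-glycosylation sites, staining and a downshift support O-mannosylation. PNGase F leaves O-glycans attached. Do not read length from the digest, which may be incomplete or contain proteases.

5. Purify again with protease inhibitors. An unchanged pattern suggests earlier cleavage. If you try a protease knockout, sequence again, since another enzyme may cut nearby.

Your assignment should explain the starts, both blots, resin binding and small pieces. Until both ends are supported, write "antibody-reactive, apparently 50 kDa, possibly truncated." Evidence for this behavior is narrow and supplies no mass correction factor. The histidine explanation is inferred, and you could test it by mutating your cluster.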